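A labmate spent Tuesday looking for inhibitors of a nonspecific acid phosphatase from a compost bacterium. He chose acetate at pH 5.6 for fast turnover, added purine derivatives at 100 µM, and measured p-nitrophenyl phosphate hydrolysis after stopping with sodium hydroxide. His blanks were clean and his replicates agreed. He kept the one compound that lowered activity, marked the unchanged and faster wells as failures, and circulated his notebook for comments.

The measurements look sound, but the rejections are premature. Compounds that appear inert or activating at the acidic optimum can inhibit under mildly alkaline conditions, even though the enzyme works more slowly there.

He should repeat the entire panel at pH 5.6 and in phosphate-free buffer at pH 8, establishing linear time courses for both. Each blank-corrected rate should be divided by its same-pH control and judged separately. Only compounds that inhibit in neither condition should go. Since reversal is known from a single enzyme and ligand, he should verify any in a second buffer.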